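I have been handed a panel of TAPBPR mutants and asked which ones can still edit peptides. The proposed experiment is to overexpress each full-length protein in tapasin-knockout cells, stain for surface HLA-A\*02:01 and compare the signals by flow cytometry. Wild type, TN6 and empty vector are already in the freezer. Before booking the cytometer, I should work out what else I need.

I need different constructs. TN6 cannot bind folded MHC-I, yet with its native anchor it still restores surface HLA-A\*02:01, probably by chaperoning nascent molecules. My editing-defective mutants could pass the same way.

I will fuse each luminal domain to the HLA-G transmembrane domain so that it reaches the surface. First I will test wild type and TN6 in both formats, scoring (mutant − vector)/(wild type − vector). TN6 should score high natively and near zero as a chimera. That expectation rests on one cell line, so if my chimeric TN6 rescues, I cannot call the signal editing.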